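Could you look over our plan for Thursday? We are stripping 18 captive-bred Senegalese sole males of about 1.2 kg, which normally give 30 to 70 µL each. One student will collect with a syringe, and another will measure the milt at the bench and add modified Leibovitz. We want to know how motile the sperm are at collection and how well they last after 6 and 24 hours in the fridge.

Make one change, which is to collect directly into the extender. Sole milt nearly always carries urine, which seems to trigger the sperm prematurely. The few minutes between your two students would lower both starting motility and storage life.

Prepare 18 syringes of 1 mL, each with 120 µL of extender sitting at the tip. Massage the testes gently, press along the ducts, and take up each drop the moment it shows. Include the first drop and those containing urine, and mix gently.

Your second student then measures the total and subtracts 120 µL to get the yield. Extender should finish at four times that yield, so a 180 µL total needs another 120 µL. For yields under 30 µL, record total divided by yield as the dilution factor. Keep the tubes over ice, then at 4°C.

At each time point, make three activations of 1 µL in 20 µL of seawater and read at 30 seconds. Expect losses by six hours even so. Report the proportion of samples still motile alongside their motility.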